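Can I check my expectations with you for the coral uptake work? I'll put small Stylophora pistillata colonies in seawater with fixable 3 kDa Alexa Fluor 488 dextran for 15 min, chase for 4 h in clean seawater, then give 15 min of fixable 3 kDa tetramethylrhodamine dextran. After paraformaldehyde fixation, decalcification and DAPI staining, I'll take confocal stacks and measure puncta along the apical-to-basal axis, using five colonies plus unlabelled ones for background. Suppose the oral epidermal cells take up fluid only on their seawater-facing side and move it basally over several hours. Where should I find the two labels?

Dextran is a fluid-phase marker, so it doesn't cross membranes freely and enters cells in whatever seawater they engulf. Each 15 min pulse therefore labels one batch of vesicles, and the clean seawater chase stops new green ones from forming. The fixable versions carry amines that paraformaldehyde crosslinks to nearby protein, which holds the label in place through decalcification. What you get is a snapshot of two batches of different ages: the green has been inside for a little over four hours, and the red for 15 min at most.

The thing I'd pause over is that Stylophora has its own green fluorescent proteins, and its symbionts fluoresce too. Could that pass for deep green puncta? The algae are large, recognisable cells in the gastrodermis, beneath the layer you're measuring, and your unlabelled colonies will show how much host signal survives processing when imaged at the same settings. That is covered by the design you have.

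So, if uptake is only apical and transport takes hours, the tetramethylrhodamine puncta should sit just beneath the seawater-facing surface of the oral epidermis, having had little time to travel. The Alexa Fluor 488 puncta should lie deeper, shifted towards the base of the cells and the mesoglea. I'd expect the green distribution to be broader, since vesicles won't all move at the same speed, and there should be few puncta carrying both colours, because most of the first batch will have left the apical region before the second arrives.

Using the tissue surface and the DAPI-stained nuclei to orient yourself, express each punctum's depth as a fraction of epidermal thickness and compare the two colours within each colony. Across the five colonies, you should see red near the apex and green consistently more basal.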